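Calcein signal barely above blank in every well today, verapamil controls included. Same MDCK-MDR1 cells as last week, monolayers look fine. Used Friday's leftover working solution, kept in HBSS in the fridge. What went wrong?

The leftover working solution is almost certainly the problem. Calcein-AM hydrolyses in aqueous buffer, even in the fridge, and the products can't enter cells, so they disappear with the wash. Verapamil can't raise the signal if no dye gets in, which explains the flat controls.

Take a fresh aliquot of the anhydrous DMSO stock, let it reach room temperature before opening, and dilute it in serum-free HBSS just before use. Use last week's concentration, typically 0.25 to 1 µM, and load for 30 minutes at 37 °C in the dark.

Before committing a whole plate, compare old and fresh solutions on a few wells with verapamil. A good signal from the fresh one confirms it. If today's monolayers are still healthy, you can wash them and use them for this test.

If fresh dye also fails, look under a fluorescence microscope. Green cells point to the reader, so check for about 490 nm excitation and 520 nm emission, along with last week's gain and read position. Dark cells suggest that moisture has spoiled the DMSO stock too, so open a new vial.

Keep single-use stock aliquots desiccated at minus 20 °C, and discard any diluted dye at the end of each run.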